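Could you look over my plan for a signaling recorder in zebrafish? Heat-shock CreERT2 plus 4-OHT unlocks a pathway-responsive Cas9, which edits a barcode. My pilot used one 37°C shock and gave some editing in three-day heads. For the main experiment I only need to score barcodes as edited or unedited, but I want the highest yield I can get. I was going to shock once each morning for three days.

Three daily shocks will probably look much like your pilot. Although excision is permanent, each shock seems to provide CreERT2 just long enough to recombine a few cells. Frequent mild pulses in continuous drug can take editing from around a fifth to around four-fifths without obvious extra deaths.

1. Warm 8-hour embryos to 37°C for 35 minutes, then leave them overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hours, give each carrier its own PCR tube containing 100 µl of the same solution.
3. With lid heating off, program 16 repeats of 25 minutes at 37°C and 45 minutes at 28.5°C. Replace the solution after the fourth.
4. Around 48 hours, transfer to dishes of 10 µM 4-OHT for four hours, then wash.

Deletions will get larger, which your yes-or-no readout tolerates provided you keep short amplicons and report those that cannot be mapped.

The schedule rests on little data. Before scaling up, sequence heads alongside once-shocked siblings and siblings cycled without drug, and track survival to day six.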